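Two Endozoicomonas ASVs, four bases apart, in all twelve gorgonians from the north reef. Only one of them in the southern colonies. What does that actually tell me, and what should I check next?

It shows a regional difference in 16S variants, but not yet that the north has two symbionts. Endozoicomonas genomes carry several 16S copies, which can differ, so you could have one northern strain carrying both variants or two coexisting strains. Finding them together in all twelve makes me lean towards one strain.

I'd check these in order:

- Plot the two read counts against each other across northern colonies. A steady ratio, such as 1:1 or 1:6, suggests copies in one genome, while widely varying ratios suggest separate strains.
- Align both ASVs with the individual 16S copies from complete Endozoicomonas genomes. If the same four differences separate copies within a genome, that favours one strain, though no match leaves it open.
- Look for the missing ASV in the unfiltered southern data. At its northern proportion, would your depth have detected it?
- See whether the reefs were extracted, sequenced or denoised separately, and inspect the blanks. If reef and batch coincide, rerun a few from each together.
- Check whether the extra ASV could be a chimera of more abundant sequences. Simple sequencing error is unlikely to repeat at four positions.

To settle it, sequence a single-copy gene such as gyrB from a few colonies per reef. One northern allele supports one strain, while two that track the ASV ratio support two. Long-read metagenomes or an isolate genome would be more decisive.

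Before attributing the pattern to environment, confirm that the hosts are the same lineage and came from similar depths. Meanwhile, report them as two sequence variants. If you place them on a tree, compare one copy type at a time, references included, since one strain's copies can fall in separate clades.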